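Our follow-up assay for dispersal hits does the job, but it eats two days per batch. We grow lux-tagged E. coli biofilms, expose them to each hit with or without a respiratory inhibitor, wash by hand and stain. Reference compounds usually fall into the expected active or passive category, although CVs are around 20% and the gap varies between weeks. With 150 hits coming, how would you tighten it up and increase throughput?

I'd move to peg lids and split the assay into two stages. Hand washing is the likeliest source of your 20% CV, and pegs let you wash, dose and stain 96 biofilms at once. Check your references in that format first, since growth on pegs can differ. If your strain attaches poorly, keep the plates and use a gentle plate washer or 96-channel pipette at a fixed height.

First, retest all 150 hits without inhibitor at one concentration, with duplicates on separate plates. Using the inner 60 wells, with twelve for controls, that takes eight plates. Then classify only the confirmed hits, with and without inhibitor side by side, on three independent days. If they're already well confirmed, skip the first stage. Starting biofilms daily gives you a batch every day even though each still takes two.

For the weekly drift, use single-use frozen inocula, a fixed starting density and growth time, one lot of medium and plates, and fresh inhibitor. Put vehicle, inhibitor alone, and active and passive references under both conditions on each classification plate. Express removal against the matching control, then scale the inhibitor's effect to that plate's reference gap. Set a minimum acceptable gap beforehand, and send borderline hits to a dose series.

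A marginal inhibitor dose can also shift the gap and make active hits look passive. Titrate on established biofilms, reading luminescence every 15 minutes, and use the lowest dose and shortest pretreatment that hold it at background, keeping inhibitor present throughout exposure. For sodium azide, span 0.5 to 10% (w/v), since Salmonella biofilms in dilute broth can need about 6% for two hours, though E. coli may differ. Include a matched salt control, and check that biomass stays intact and dispersal returns after washout. These amounts are potentially lethal, so weigh azide in a fume hood and rinse it out before any acid step.

Take a quick luminescence reading before dosing to flag poor growth and check the inhibitor's action. Don't substitute it for staining, because lux needs oxygen and cellular energy, so the inhibitor dims it without removing any biomass. E. coli can also ferment when respiration is blocked, so variable leftover sugar could explain the shifting gap. Rinsing and exposing in medium without fermentable sugar is worth testing.

The best shortcut may be reading the turbidity of released cells in the exposure plate once the pegs are out, provided exposure is short and the signal is sufficient. Compare it with crystal violet over two reference runs, and if the classifications agree, reserve staining for the finalists.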